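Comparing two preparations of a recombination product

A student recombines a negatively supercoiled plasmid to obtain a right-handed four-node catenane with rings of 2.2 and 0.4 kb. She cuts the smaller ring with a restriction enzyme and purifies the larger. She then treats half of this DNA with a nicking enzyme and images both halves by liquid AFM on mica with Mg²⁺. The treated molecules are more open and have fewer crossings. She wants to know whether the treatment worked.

The images support successful nicking. Before drawing that conclusion, it is worth asking whether the rings were still interlocked when they reached the surface. A right-handed link induces positive writhe, which can fold a nicked ring and is opposed by negative supercoiling. With most plectonemes lost on magnesium-treated mica, a nicked catenane may therefore be the more clustered form. Here, however, cutting the small ring released the large one. The student is imaging a free circle, and free circles look most open when nicked.

The standard analysis is sufficient. She should trace isolated molecules and check that they measure within about 7% of the expected 750 nm. She should then count self-crossings per molecule and report, for each half, the mean and the proportion with none. A lower mean and more crossing-free circles after treatment indicate relaxation.

The difference may be modest, because even the intact circles will retain only a small share of their solution crossings. She should therefore compare populations, and use an agarose gel if she needs to show that the reaction went to completion.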